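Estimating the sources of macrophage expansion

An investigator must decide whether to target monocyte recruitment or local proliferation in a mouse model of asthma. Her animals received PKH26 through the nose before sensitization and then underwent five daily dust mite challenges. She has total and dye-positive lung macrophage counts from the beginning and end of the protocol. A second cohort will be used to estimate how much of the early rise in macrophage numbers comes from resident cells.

Any such estimate assumes that the labeled cells being counted are macrophages. During allergen challenge, dendritic cells may become temporarily dye-positive. Because they share CD11c, CD11b and MHCII with interstitial macrophages, they can bias the answer toward local expansion. Negative monocytes and granulocytes do not exclude this, nor do clean initial, terminal or saline samples.

The second cohort should therefore include harvests one day after the first challenge and around the last. Each needs three or four labeled mice per exposure group, including saline, plus a challenged mouse without dye to define background. Identify dendritic cells by low CD68, then compare their labeled number and fraction with controls. If these rise, recalculate the macrophage results with stricter gates. Evidence for this uptake is limited, so its size must be measured locally.

Next, divide labeled by total cells in each macrophage compartment and compare with its own baseline. Roughly four fifths may start labeled, even in the interstitial gate. Growth with a steady fraction suggests proliferation, which Ki67 should corroborate. A declining fraction suggests either recruitment or dye dilution.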